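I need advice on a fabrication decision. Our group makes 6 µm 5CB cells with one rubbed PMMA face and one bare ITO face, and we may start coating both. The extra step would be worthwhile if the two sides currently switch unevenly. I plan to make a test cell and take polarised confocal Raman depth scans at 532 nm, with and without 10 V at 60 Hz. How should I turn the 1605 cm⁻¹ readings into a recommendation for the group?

Base the recommendation on spectra normalised to the 625 cm⁻¹ band of 5CB. In cells like yours, the raw off/on ratio is much greater on the PMMA side, but the gap is mostly optical and largely disappears on normalisation. Raw readings could have you adding a coating to cure a feature of the measurement.

1. Build the test cell with a 0.15 mm coverslip as its window. Millimetre-thick glass loses most of the signal and makes depth resolution several times worse.
2. Spin about 0.5 µm of PMMA from ethyl acetate containing 0.326 mM [Fe(bipy)₃](BArF)₂, and rub it as usual. The maximum of this marker's 1486 cm⁻¹ band defines zero depth.
3. Use a 25 µm pinhole and polarise along the rubbing direction. Run repeated depth scans in both field states.
4. Extract S near 1605 cm⁻¹ and N at 625 cm⁻¹ from every spectrum, and calculate R = (S_off/N_off)/(S_on/N_on) at each depth. This is the step on which your decision depends most.
5. Check the reference. It holds steady when the polarisation rotates in the plane, but it has not been shown to ignore tilt. If its depth-integrated signal changes proportionally much more than the marker's on switching, validate another reference before continuing.
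6. Compare R only between resolved positions inside the liquid crystal, using the repeats to estimate noise. Foci that sample the same material will match even if the surfaces anchor differently.
7. Examine S_off/N_off separately. Expect it to be lower towards the ITO, consistent with less initial order. That concerns resting alignment, and should be presented to the group as a separate issue.

If R differs between the sides by more than the noise, recommend trying the second coating. If it doesn't, tell the group that these scans give no switching-based reason to add the step.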